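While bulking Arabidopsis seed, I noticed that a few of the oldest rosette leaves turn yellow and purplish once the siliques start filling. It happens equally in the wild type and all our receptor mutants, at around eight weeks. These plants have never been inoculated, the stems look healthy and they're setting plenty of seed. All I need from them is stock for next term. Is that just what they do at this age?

Yes, that's normal senescence. As the siliques fill, the plant moves nitrogen and other nutrients out of its oldest leaves and into the seed. The yellow is chlorophyll breaking down, and the purple is anthocyanin, which often builds up in ageing leaves. Eight weeks is a typical age for it, and you can expect the rest of the rosette to follow, then the stems. There's no need to feed them or remove the leaves.

To get good stock from here:

- Keep watering from below while the siliques are green, then taper off and stop once most have turned yellow or brown. Drying the plants too early gives you shrivelled seed.
- Stake each plant and sleeve it or cover it with a paper bag before the first siliques split. Seed scatters easily, and strays from neighbouring pots are the main way that lines get mixed.
- Harvest when the plants are fully brown and crisp, usually about two weeks after the last watering. Rub the siliques over a sheet of paper and pass the seed through a tea strainer, using fresh paper and cleaning the strainer between genotypes.
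- Let the seed dry for another week or two in paper envelopes, then move it to labelled tubes. A cool, dry drawer is fine for next term, while a sealed box with silica gel at 4°C is better for keeping it for years.

Fresh seed can be somewhat dormant, but a month or so of dry storage usually takes care of that. When you sow, give it two to four days moist and dark at 4°C for even germination. If you want to check the stock before term starts, put about 50 seeds per line on damp filter paper and look for around 90% germination after a week in the light.

Keep this wild type batch to use with these mutants, because seed that ripened together makes for better matched seedlings.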